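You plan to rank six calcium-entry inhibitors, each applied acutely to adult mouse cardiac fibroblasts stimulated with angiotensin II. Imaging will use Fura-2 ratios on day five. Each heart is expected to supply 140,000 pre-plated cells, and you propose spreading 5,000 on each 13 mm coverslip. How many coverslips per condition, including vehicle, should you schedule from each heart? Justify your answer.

Model answer: Uneven dye loading is a minor concern, because ratio imaging largely corrects for it.

More important is that dividing the stock also fixes the cells' living conditions, and the resulting physiology lasts into the assay. Similarly, Acinetobacter from shaken and unshaken starter cultures builds different amounts of biofilm, even when tested at equal density.

The proposal yields four coverslips per condition, but at only about 40 cells/mm². For unknown reasons, these fibroblasts become myofibroblast-like when grown so sparsely, with diminished release and no measurable entry by about day five. There would be nothing to inhibit.

I would schedule two coverslips per condition and repeat across hearts. Each receives 10,000 cells in a 10 µL drop no wider than 6 mm, exceeding the working target of 300 cells/mm². After one to two hours of humidified attachment, I would add 1–2 mL of medium. On day five I would confirm entry within the vehicle patches before ranking anything.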